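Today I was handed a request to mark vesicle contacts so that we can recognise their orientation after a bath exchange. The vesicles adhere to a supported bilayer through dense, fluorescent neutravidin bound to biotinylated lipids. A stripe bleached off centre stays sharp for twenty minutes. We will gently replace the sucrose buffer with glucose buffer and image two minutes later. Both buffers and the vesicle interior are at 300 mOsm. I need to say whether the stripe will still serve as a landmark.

I am using a resting measurement to predict behaviour after a treatment, so I should ask whether the treatment loads the bonds. Lipid-anchored linkers that look frozen can be swept aside when a hyperosmotic bath draws water out of the vesicle and inflates blisters in the contact. That takes a pressure jump above roughly c√(k·kBT), where c is bond density, k is stiffness and kBT is thermal energy.

Here everything is at 300 mOsm, and neither sugar crosses the membrane appreciably in two minutes. There is no osmotic jump to inflate blisters and stretch the bonds. The stripe's persistence at rest is therefore the relevant evidence, and it covers ten times the interval we need.

I will tell them to go ahead. I will bleach the stripe, record a reference frame, exchange the bath slowly and image again with identical settings, keeping the chamber covered against evaporation. Then I will correct for ordinary imaging fade and align the frames on the mark. I expect the same sharp stripe in an otherwise evenly bright contact.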